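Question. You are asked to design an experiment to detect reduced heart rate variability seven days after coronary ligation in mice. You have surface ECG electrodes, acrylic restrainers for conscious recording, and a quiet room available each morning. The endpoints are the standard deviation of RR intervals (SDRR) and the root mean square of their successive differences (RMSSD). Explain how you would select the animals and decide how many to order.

Model answer. The effect sought is a drop from a baseline that depends on both the subject and the way it is handled. If injury brings all subjects down to a similar level, only those that began well above that level will reveal it.

In this experiment, genetic background largely determines the starting point. C57BL/6 mice show little variability in restrainers, probably because sympathetic influence prevails, and infarction may barely alter SDRR or RMSSD. Choosing them by habit invites a false negative.

I would therefore select on variability measured in the acrylic restrainers themselves. My first choice would be C57BL/6 × 129 F1 hybrids of both sexes, three to six months old, whose baselines can be three to four times higher and fall by 60–80% with infarction. As results are mixed between laboratories, I would first compare ten-minute ECGs from acclimatised hybrids and a few C57BL/6 mice, requiring a severalfold difference. The hybrids' spread would set the group size, with a conservative estimate of the fall relative to shams. Finally, expecting only about half to survive infarction, I would order 2.5 males or two females per infarcted survivor.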